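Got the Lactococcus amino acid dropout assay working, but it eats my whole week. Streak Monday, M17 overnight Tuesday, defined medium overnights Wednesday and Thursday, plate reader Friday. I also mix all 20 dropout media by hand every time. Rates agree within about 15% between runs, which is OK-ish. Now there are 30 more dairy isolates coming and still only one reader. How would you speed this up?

I would batch the media and freeze ready-to-use inocula, which removes most of the weekly work.

Prepare all 20 dropouts once, plus complete medium, in deep-well blocks. Dispense into assay plates, seal and freeze at −80°C, adding fresh cysteine where appropriate on the day and checking for precipitate after thawing.

Grow the isolates in parallel through your usual defined medium passages, then freeze single-use aliquots in 15% glycerol. For each run, give an aliquot one outgrowth in complete defined medium, wash twice and inoculate at OD600 0.01. Compare this with the old schedule on your current strain first, accepting agreement within your existing 15%.

To free the reader, screen by endpoint. Twenty dropouts, two complete controls and two blanks take 24 wells, so 30 isolates and your reference fit on eight plates. Incubate them sealed at 30°C, then resuspend and read at 24 and 48 hours. Repeat on another day, and passage weak positives into the same dropout to exclude carryover.

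Save kinetic runs for intermediate or interesting results. If you need every rate, one plate daily covers a full replicate in eight runs. Check growth in complete medium first, since some dairy isolates do better on lactose than glucose.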